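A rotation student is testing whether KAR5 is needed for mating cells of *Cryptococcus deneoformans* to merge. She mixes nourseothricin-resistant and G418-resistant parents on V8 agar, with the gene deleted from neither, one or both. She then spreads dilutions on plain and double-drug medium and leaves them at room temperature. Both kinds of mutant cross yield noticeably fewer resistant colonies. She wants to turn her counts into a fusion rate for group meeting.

Calling the shortfall a fusion defect would blame a step that may be working normally. To see why, follow a cell to the plate.

Let p be pairs formed per viable cell, f the probability that a pair fuses, and g the probability that its product grows under selection. After dilution correction:

Resistant colonies / total colonies ≈ p × f × g.

Dividing mutant by wild type gives R = P × F × G, where each capital denotes a relative value. Reading R as fusion assumes that P and G both equal one. Carrying both markers in a dikaryon does not secure G, because nuclei in this species often merge early and blocking that can impair growth.

She must therefore measure F separately. She should label one parent fluorescently, score about 100 tube-joined pairs at 24 hours for shared signal, and divide the mutant fraction by the wild-type fraction. With equal pairing, G ≈ R/F.

She can provisionally expect F near one and R around a quarter to a third, even with one mutant parent. Few backgrounds support those figures, so she should track individual products to confirm failed growth.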